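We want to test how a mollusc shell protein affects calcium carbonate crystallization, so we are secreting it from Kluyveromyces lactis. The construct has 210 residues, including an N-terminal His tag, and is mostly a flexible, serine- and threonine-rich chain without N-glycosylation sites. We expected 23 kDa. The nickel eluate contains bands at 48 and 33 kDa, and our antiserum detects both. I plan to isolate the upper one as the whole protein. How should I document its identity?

Bands like these arise as a flexible chain passes through a secretory pathway that both cuts it and adds O-linked mannose. The sugars can slow migration so much that even your upper band could be a fragment. Nickel capture cannot settle this, since tagless pieces can copurify even in guanidine. Native histidine clusters are the probable reason, although you would have to mutate them to prove it.

First, annotate the sequence. Mark exposed lysines and arginines, where yapsins can cut, along with likely glycosylated stretches and histidine clusters, counting even three alternating histidines. If one cut separates the tag from both features, make a tagless glycosylated fragment a leading candidate.

Second, compare anti-His and antiserum blots, preferably adding a C-terminally tagged construct. A band detected only through the C-terminal tag has probably lost its beginning. Examine a stained gel for small pieces that blotting misses.

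Third, and most important, submit both bands for Edman sequencing, allowing for mixed starts. For a start at residue s, the polypeptide weighs at most about (211 − s) × 110 Da. Confirm identity by peptide mass spectrometry with a nonspecific cleavage search. Leader peptides may come from minor species, and long or glycosylated peptides may be missed.

Fourth, use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. For your sequence, staining plus a downshift supports O-mannosylation, which PNGase F would leave untouched. Do not read length from the digested band, because sugars may remain and the enzyme may contain proteases.

Fifth, purify again with protease inhibitors. An unchanged pattern suggests cutting before purification. If you try a protease knockout, resequence, since another enzyme may cut nearby.

Your assignment should explain the starts, both blots, resin binding and any small pieces. Until both ends are demonstrated, describe the material as an antiserum-reactive band at 48 kDa that may be truncated.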